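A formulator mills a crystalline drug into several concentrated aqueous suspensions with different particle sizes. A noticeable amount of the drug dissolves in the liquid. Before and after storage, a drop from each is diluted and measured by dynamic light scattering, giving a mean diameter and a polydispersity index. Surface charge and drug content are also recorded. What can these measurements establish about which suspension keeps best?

Check for needles under a microscope before ranking anything. The reason follows from how the readings arise.

A particle of radius r has solubility S = S₀ exp(2γV/rRT), where S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature. Small particles therefore sustain a dissolved concentration at which large crystals grow. Finer milling strengthens this drive, while warmth and higher solubility speed the transfer.

Volume scales with length cubed, so many nanoparticles feed very few needles. Those can settle or miss the diluted aliquot, leaving diameter and polydispersity almost unchanged. Total drug is conserved, and surface charge need not alter, so every reading can pass.

The test must therefore look for large crystals directly. Inspect undiluted, redispersed samples at 200× and 500×, and fail any with needles over 2 µm. Store the remainder sealed for ten days at room temperature and 40 °C, then apply the same test. Rank only the survivors. The equation supplies no safe diameter, and passing establishes no shelf life.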